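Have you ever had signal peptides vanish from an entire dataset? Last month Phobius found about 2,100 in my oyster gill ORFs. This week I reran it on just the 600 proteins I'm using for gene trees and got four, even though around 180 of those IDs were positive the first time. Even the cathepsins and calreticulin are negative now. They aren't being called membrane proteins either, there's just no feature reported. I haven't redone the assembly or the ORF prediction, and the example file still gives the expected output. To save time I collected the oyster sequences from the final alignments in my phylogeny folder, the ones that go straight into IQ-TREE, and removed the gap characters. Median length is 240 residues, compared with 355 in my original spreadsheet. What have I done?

You've almost certainly used trimmed sequences. Alignments prepared for IQ-TREE have usually been through trimAl, Gblocks or similar, which remove poorly aligned columns, and signal peptides are variable enough to be among the first to go. Deleting gaps doesn't restore those residues. That explains both the shorter median and why Phobius finds no hydrophobic feature at all.

Your original proteins should be fine, so just retrieve them:

- Put the 600 IDs in a text file, one per line, and run `seqkit grep -f ids.txt original.pep > full600.fa` on last month's input file.
- Check that you get 600 back, since phylogeny pipelines often alter headers.
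- Rerun Phobius. The same 180 or so should be positive again. You could also simply pull their calls from last month's output.

For a quick confirmation, align one calreticulin from this week's file with its original and look for the missing N-terminus. If the original FASTA is gone, use the unaligned inputs or degap the untrimmed alignments, checking lengths against your spreadsheet.

This doesn't harm the gene trees, where trimming is normal. Do redo anything else you ran on the degapped sequences, such as domain searches or molecular weights, because internal residues may be missing too.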